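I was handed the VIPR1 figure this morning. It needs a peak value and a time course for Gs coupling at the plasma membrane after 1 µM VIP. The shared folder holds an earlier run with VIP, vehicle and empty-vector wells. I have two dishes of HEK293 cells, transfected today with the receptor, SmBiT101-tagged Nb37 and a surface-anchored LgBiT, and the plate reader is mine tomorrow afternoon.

These traces arise when Nb37 reaches the membrane and brings the luciferase fragments together. Anything that recruits it makes light. VIPR1 activates Gq/11 as well as Gs there, and Nb37 responds to both. The Gq/11 part is quick and short-lived, so it threatens the very peak I need. The old controls can't separate it, because neither pathway is stimulated in those wells.

**I therefore need to measure with Gq/11 blocked by YM-254890.**

At about 24 hours, I'll wash and lift the cells, then spin for 3 minutes at 500 × g. The pellet goes into 20 mM HEPES at pH 7.4 with 135 mM NaCl, 5 mM KCl, 0.4 mM MgCl₂, 1.8 mM CaCl₂ and 5 µM coelenterazine-h.

I'll divide that between two tubes, one with 1 µM YM-254890 and one with matching 0.1% DMSO. After loading a white plate at 100 µL per well, I'll wait 30 minutes at 37°C. The inhibitor stays in until the last reading. I'll collect a 5-minute baseline at 30-second intervals, give VIP or vehicle to wells from each tube, and follow them for 30 minutes.

Each reading, L, gets divided by its well's baseline average, L₀. For each tube, ΔLum = mean(L/L₀, VIP) − mean(L/L₀, vehicle). The inhibitor curve supplies my Gs time course and peak. Subtracting it from the DMSO curve approximates Gq/11, though crosstalk could skew that, and it won't prove that Nb37 binds Gq/11 directly. I'll overlay the full curves before taking any areas. Only matching curves would let me drop the drug, and another membrane would need its own comparison.

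The evidence rests on just two overexpressed receptors at high agonist doses, so I'll confirm the block with p63RhoGEF recruitment. If I can get double knockouts, the drug should erase any response without Gαs/Gαolf and change nothing without Gαq/Gα11. Measuring cAMP wouldn't settle what recruits Nb37.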